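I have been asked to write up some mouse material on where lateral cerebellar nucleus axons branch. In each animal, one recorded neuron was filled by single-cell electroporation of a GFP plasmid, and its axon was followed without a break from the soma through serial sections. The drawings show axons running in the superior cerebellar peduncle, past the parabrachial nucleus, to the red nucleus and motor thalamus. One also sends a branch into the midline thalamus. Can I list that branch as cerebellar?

I should list it as cerebellar and describe the reconstructions in the usual way.

A midline thalamic target would give me pause if it came from an AAV1-Cre injection into this nucleus. In that experiment, virus can reach parabrachial neurons, probably by flowing along the peduncle, even though the deposit looks confined. Their targets, including nucleus reuniens, then get credited to the cerebellum, because the reporter does not reveal which cells supplied the Cre.

Here each brain contains one filled neuron, and the branch was followed continuously from its soma. There was no virus to spread and there is no second labeled population. The axon's passage beside parabrachial cells does not change whose axon it is, so I have no reason to screen for parabrachial infection.

I will plot each soma on the atlas, review the joins between sections as I would for any reconstruction, and record the boutons in each region. I will report the midline branch as belonging to one lateral nucleus neuron, without implying how common such branches are.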